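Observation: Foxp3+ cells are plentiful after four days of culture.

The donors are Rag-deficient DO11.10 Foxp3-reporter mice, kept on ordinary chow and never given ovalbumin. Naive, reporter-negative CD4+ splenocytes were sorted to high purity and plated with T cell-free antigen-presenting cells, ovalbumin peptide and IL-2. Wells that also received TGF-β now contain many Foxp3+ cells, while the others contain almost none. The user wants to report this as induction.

Assessment: Induction is the right reading.

Pre-existing Tregs become a concern in this strain when intestinal tissue is assumed to start at zero. Even without ovalbumin, the gut Foxp3+ percentage can be higher than in wild-type mice, while the thymus has essentially none and the spleen very few. Those cells depend partly on diet and look thymic by Helios, Neuropilin-1 and DNA demethylation. Reports are mixed, so anyone sampling the gut should check untreated animals for each tissue and diet.

These cultures, however, began with splenocytes sorted to exclude Foxp3+ cells, and the wells have no contact with intestinal contents. No diet comparison or depletion step is needed.

Action: Complete the usual analysis.

1. File the post-sort purity record with the data.
2. Gate live, single CD4+ cells carrying the transgenic receptor.
3. Compare Foxp3+ percentages and counts between wells with and without TGF-β, treating each donor as one replicate.
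4. Report the increase as TGF-β-dependent Foxp3 induction. Add a suppression assay if you also intend to claim regulatory function.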